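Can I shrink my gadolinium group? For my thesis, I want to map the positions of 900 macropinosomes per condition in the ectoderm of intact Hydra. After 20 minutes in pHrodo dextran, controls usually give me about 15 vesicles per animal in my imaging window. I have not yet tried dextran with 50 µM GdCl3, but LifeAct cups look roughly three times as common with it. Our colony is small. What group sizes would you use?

Most people would divide the 60 control animals by three and treat 20. That would probably leave you with about 300 vesicles, so budget 900/15 = 60 animals for each group.

In intact Hydra, this dose strongly enriches cups, yet a 20-minute pulse reveals no detectable increase in filled macropinosomes. The number of visible cups is their initiation rate times their lifetime. Vesicle production is the initiation rate times the fraction that close. Cups that last longer or abort can therefore crowd your images without adding vesicles. Poor acidification could also dim pHrodo, and the true explanation is unsettled.

The uptake evidence covers just one dose and pulse length, so a modest gain is possible. To test for it, use at least three independent preparations of about ten animals per condition. Pulse both groups together, wash, relax them in 2% urethane and image immediately, since urethane is cytotoxic. Compare vesicle counts with animals nested within preparations. Shrink the treated group only if those counts show a gain, and check the yield again in your first full batch.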